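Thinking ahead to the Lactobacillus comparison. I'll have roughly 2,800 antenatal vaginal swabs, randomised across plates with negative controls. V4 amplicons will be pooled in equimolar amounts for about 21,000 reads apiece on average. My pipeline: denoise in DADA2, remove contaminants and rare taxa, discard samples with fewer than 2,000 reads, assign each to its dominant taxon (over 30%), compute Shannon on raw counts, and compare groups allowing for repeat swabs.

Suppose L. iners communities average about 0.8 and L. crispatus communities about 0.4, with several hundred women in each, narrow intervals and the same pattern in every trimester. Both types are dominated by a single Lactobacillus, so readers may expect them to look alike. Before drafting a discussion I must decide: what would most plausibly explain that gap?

Shannon diversity depends on how many taxa are present and how evenly the reads are shared among them. When one organism predominates, it mostly reflects how much room is left for everything else. My classification only requires the leading taxon to exceed 30%, so a sample with 55% L. iners and one with 98% L. crispatus both count as dominated despite having very different structures.

As a rough illustration using natural logarithms, a dominant taxon at 92%, with the remainder split equally among five others, gives about 0.4. Lowering it to 80% gives about 0.8. A modest difference in dominance is therefore enough to produce the whole gap.

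Could using raw counts create it through unequal depth? Deeper sequencing finds more rare taxa, but these contribute very little to Shannon. With at least 2,000 reads from such simple communities, the sampling bias should be roughly 0.01 or less, against a gap of 0.4. Equimolar pooling and randomised plates also leave little reason for depth or batch to track community type, and contaminants and repeat swabs are already dealt with.

The biology fits the direction. L. crispatus produces abundant lactic acid, including the D-isomer, and maintains a low pH at which few competitors thrive, so it often approaches a monoculture. L. iners makes only the L-isomer, generally acidifies less strongly and commonly coexists with Gardnerella, other anaerobes and other lactobacilli.

The most plausible explanation is a real ecological difference: L. iners dominates less completely, leaving a larger share to accompanying organisms throughout pregnancy. I'll write the discussion on that basis and show the dominant taxon's relative abundance in each group, so readers can see why two Lactobacillus-dominated types differ in diversity.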